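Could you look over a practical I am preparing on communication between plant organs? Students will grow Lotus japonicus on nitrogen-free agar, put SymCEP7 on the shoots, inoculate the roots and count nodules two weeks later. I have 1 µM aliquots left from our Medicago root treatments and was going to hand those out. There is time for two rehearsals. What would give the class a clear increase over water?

Dilute those aliquots a hundredfold. A shoot dose of 10 nM promotes nodulation in Lotus, whereas your root concentration could show the class the opposite effect. In Medicago, petiole treatment helps between 10 pM and 10 nM, does nothing detectable at 100 nM, and reduces and delays nodulation at 1 µM. The likely reason for the shift is that shoot application reaches the receptor without crossing the root endodermis.

The inhibitory threshold in Lotus is unknown, so use both rehearsals to map it. Test water and every tenfold step from 1 pM to 1 µM on about 24 seedlings each. Slope the plates, keep shoots off the agar, and maintain a 10 µl drop at the cotyledon petioles by topping up daily for five days. Count at one week and two weeks, and make a two-sided comparison of each dose with water.

Have students dose and inoculate in the same session, because waiting a day may lose the response. That advice rests on limited Medicago evidence, which a delayed rehearsal group would check.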